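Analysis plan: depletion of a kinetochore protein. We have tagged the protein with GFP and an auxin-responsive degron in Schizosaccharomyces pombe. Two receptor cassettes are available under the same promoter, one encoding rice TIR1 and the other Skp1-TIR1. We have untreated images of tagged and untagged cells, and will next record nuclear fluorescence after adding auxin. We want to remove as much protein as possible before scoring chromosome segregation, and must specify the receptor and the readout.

We will use Skp1-TIR1. Tethering Skp1 to the receptor is intended to help the ubiquitin ligase assemble, and it improves depletion in fission yeast.

That reasoning can mislead when it is carried over to Saccharomyces cerevisiae, where the fusion can slow degradation severalfold while better preserving the untreated protein level. Our cells are S. pombe, so the established practice comes from our own species and there is no reason to reverse it.

The analysis will follow the usual course. We will subtract background from the nuclear signal to obtain F, and report F(t)/F(0) for each independent culture after auxin addition. The same tagged strain without a receptor will also receive auxin, to reveal signal changes unrelated to degradation. Loss before treatment will be calculated from untreated cultures as 1 − F(receptor)/F(no receptor).

Segregation will be scored once the signal has reached its plateau. Untreated tagged cells will be compared with untagged cells, so that any defect caused by the tag is not credited to depletion.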